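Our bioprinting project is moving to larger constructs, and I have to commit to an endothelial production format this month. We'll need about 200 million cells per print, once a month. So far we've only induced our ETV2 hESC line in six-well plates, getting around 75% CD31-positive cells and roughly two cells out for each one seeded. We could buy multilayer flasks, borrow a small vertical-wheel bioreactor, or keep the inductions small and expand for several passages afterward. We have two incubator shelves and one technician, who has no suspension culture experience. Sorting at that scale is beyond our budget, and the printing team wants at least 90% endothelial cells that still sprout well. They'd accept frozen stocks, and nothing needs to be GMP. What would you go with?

I'd use multilayer flasks, expand for one passage, and freeze a bank. That stays close to what your technician knows and lets you test each lot before printing.

Fix purity in six-well plates first, since scaling won't improve 75%. Try seeding 100,000–300,000 cells per cm² and giving three days of dox in plain DMEM/F12, as insulin and sparse seeding can lower purity. Numbers dip, then recover during expansion. The benefit varies between labs, so compare purity and yield with your current method. If that falls short, reselect the line, or clone it if ETV2 staining is patchy after a day of dox. Then test two days of 6 µM CHIR99021 before dox with 50 ng/mL VEGF, followed by replating in endothelial medium with 10 µM SB431542. If you stall below 90%, try washing off unattached cells an hour after replating, since endothelial cells often attach first.

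Aim for 300 million per print to cover thaw losses and testing. At your current yield, with one doubling afterward, that means seeding 75 million hESCs. At 100,000 per cm², you'd need about one five-layer flask for induction and roughly eight for expansion, so check shelf clearance and price the medium. Pilot one first, alongside a single-layer flask you can inspect.

Thaw a vial from each lot to check CD31/CD144 and sprouting in the actual bioink, and stay one print ahead.

Several passages of expansion would be cheaper, but only choose that if purity and sprouting hold, as both often decline. The bioreactor becomes worthwhile if demand approaches a billion cells a month and you can spare several months for development.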